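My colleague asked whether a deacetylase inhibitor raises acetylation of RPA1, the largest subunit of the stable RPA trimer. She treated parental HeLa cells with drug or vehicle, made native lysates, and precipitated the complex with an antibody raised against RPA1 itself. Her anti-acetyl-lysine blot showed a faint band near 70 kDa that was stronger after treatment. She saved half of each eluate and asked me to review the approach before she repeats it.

Pulling directly on the subunit of interest is a concern when that subunit has been fused to a tag. A terminal fusion, possibly even a short epitope, can suppress the modification while the complex still assembles. That behavior is known from the yeast septin Shs1, although how widely it applies is uncertain. The remedy in such a case is to recover the untagged target through a tagged partner.

Here the cells are the parental line, and the antibody recognizes native RPA1. The protein had its natural ends throughout the treatment and met the antibody only after lysis. There is no tag to interfere, so building a tagged RPA2 line would remove no artifact. She should continue with her direct immunoprecipitation as follows.

1. Prepare independent pairs of treated and vehicle cultures. Lyse them cold, with the same protease and deacetylase inhibitors in every sample.
2. Precipitate from equal amounts of lysate, and include a nonspecific IgG control.
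3. Wash all samples alike and split each eluate between an RPA1 blot and the acetyl-lysine blots. Use a gel that separates RPA1 clearly from the antibody heavy chain near 50 kDa.
4. Probe with two independent anti-acetyl-lysine antibodies if possible, since each sees a different selection of sites.
5. Check that the band aligns with RPA1 and is missing from the IgG lane. Confirm its identity by mass spectrometry if doubt remains.
6. Using unsaturated exposures, divide the acetyl signal by the RPA1 signal for each sample, and compare drug with vehicle.

The last step matters most here, because better recovery alone would darken the band. If the ratio rises reproducibly, she can report that the inhibitor increases detectable RPA1 acetylation.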